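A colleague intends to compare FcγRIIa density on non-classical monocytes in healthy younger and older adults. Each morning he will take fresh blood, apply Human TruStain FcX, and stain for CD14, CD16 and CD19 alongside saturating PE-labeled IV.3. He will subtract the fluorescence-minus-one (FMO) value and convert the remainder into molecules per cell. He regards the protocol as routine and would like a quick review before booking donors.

IV.3 binds FcγRIIb as well as FcγRIIa on blood B cells when used at the concentration that counting requires. That matters here because non-classical monocytes carry substantial FcγRIIb in some donors. How much it inflates their counts is not established, but it could distort an age comparison. Neither his Fc block nor his FMO deals with it, and using less IV.3 would undercount FcγRIIa.

I would add one incubation. After FcX, on ice, he should give every FcγRIIa tube unlabeled 2B6 N297Q at 10 µg/mL to block FcγRIIb. He can start with 15 minutes, followed directly by 20 minutes of saturating IV.3.

Because reports from different labs disagree, his first run should include duplicates with and without 2B6, plus FMOs. B cells should fall to FMO; if they don't, he should titrate 2B6 and investigate other background. Classical monocytes should hold steady; a large drop means checking the blocker's dose and specificity. I recommend going ahead with the block in both age groups.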